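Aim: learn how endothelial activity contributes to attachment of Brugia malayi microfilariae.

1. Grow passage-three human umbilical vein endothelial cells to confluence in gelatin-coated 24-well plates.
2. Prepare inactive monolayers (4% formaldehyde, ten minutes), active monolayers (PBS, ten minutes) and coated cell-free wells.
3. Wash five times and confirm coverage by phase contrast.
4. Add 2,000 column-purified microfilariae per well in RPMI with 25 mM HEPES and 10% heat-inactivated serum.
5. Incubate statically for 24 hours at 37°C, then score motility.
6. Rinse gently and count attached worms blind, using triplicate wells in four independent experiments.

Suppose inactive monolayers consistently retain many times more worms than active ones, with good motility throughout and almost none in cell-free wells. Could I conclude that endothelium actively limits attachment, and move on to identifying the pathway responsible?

To be counted, a worm must hold on to a cell, and that cell must stay on the plate through the final rinse. I therefore want to know how worms could disappear from the live wells. Killing or paralysis seems unlikely given their good motility, which also argues against toxic formaldehyde carryover after five washes. Simple sticking to gelatin is excluded by the nearly empty cell-free wells.

The cells themselves worry me more. Coverage is confirmed only before the incubation. Primary umbilical vein cells then spend 24 hours in RPMI with serum but no stated endothelial growth supplements, beneath 2,000 moving worms, having already endured PBS and five washes. They may retract, die or loosen, whereas fixed cells are crosslinked in place. Worms could attach perfectly well to live cells and then leave with them in the rinse. The exposed gelatin would retain almost nothing, as your control shows. This could produce a large, reproducible difference without any active resistance to attachment.

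I also wonder what the retained worms are gripping. Formaldehyde stops metabolism, but it also modifies surface proteins, stiffens the cells and can leave reactive groups. Washing and serum proteins should reduce direct chemical tethering, so I rank that lower, but neither restores the native surface. Fixation could thus create a better foothold, though results on this differ between labs, and an intact live monolayer alone would not settle the interpretation.

I would hold off on the pathway search and repeat with two changes. First, use an endothelial maintenance medium in all wells, verifying it by imaging cells and worms in the same fields immediately before and after the final rinse. Second, add cells inactivated without crosslinking, for example by actinomycin D pretreatment and washout, accepting that this tests only activity requiring new transcription. If intact live layers retain few worms and equally intact inhibited layers retain more, active limitation becomes credible. I am fairly sure the present comparison risks misleading you, though less sure which artefact would dominate.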